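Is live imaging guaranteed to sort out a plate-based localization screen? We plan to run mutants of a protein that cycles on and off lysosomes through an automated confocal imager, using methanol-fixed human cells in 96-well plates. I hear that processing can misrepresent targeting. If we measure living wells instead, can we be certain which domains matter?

Live measurement removes fixation and permeabilization as sources of error, and it is the right basis for a targeting call. It does not settle everything. A low score cannot prove zero binding, and function needs a separate assay with the endogenous protein inactivated.

Your concern is reasonable. Methanol or detergent can largely erase lysosomal STAT3, and a poorly targeted GBF1 truncation can look normal at the Golgi in Triton-permeabilized HeLa cells. Reports differ across labs, so your protein needs its own check.

Keep fluorescent constructs near endogenous levels, include wild-type and tag-only wells, and image at 37°C, capturing cytosol without saturating lysosomes. Segment on an independent lysosome marker and inspect the automated masks. After background correction, compute 100 × total lysosomal intensity / total cell intensity for 20–30 cells per construct across independent transfections.

Repeat after methanol with identical settings and a marker that tolerates it. Fixed plates are adequate for constructs whose share is unchanged and whose antibody stain, if used, agrees. Run the main screen live and rank the mutants against wild type.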